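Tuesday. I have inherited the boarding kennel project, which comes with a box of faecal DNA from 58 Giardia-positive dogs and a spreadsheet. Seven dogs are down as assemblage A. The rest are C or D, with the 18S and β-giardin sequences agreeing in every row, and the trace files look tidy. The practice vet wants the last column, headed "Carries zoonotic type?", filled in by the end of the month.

My first impulse is to type "no" 51 times. But what would I see if a dog had both D and B? Each PCR would amplify its preferred template, and these two both often miss B. I could get exactly these tidy rows. So I know C or D is present, but I haven't shown that it is alone. All 51 start as "undetermined".

I need an assay with different coverage. I'll run glutamate dehydrogenase on all 58, expecting plenty of failures, and look into assemblage-specific PCRs as backup. The evidence on which assay misses what is thin and may not fit our primers, so I'll also spike A and B DNA into C and D DNA at several ratios.

Any dependable A or B earns a "yes", even against two other loci, though I'll repeat surprises in case of contamination. A dog only moves to "no", meaning none detected, when assays that passed my spiking check have worked on its sample.

The vet will get a minimum frequency and the number still undetermined.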